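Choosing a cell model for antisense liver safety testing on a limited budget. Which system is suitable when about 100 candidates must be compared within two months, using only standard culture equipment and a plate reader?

Use HepG2 cells with lipid transfection and a luminescent caspase 3/7 readout. They are cheap, grow reproducibly and can handle 100 candidates in two months. For high-affinity gapmers, caspase activation after transfection tracks rodent liver toxicity reasonably well, and a human line also exposes candidates to human off-target transcripts.

Start with about 10,000 cells per well in white 96-well plates and 0.2 to 0.3 µL of Lipofectamine 2000. Test 10, 30 and 100 nM in duplicate, reading fluorescent viability and then caspase in the same wells at 24 hours. That takes about a dozen plates per run. Put mock transfection and known toxic and tolerated oligos of matching chemistry on every plate, and confirm delivery, since poor transfection makes everything look safe.

If a toxic LNA gapmer responds weakly despite good delivery, glucose may be letting the cells survive mitochondrial injury on glycolysis. Try Huh-7 in glucose-free DMEM with 10 mM galactose and 10% FBS, replacing lipid with 9 mM CaCl₂ and dosing up to 2 µM for two to five days. Its predictive accuracy is uncertain, so first check that untreated cells stay healthy and your controls separate.

Allow two weeks for setup, three for two independent screens, and the remainder for full dose responses on the best 10 to 20. Rank candidates against the toxic control on each plate, and compare with potency data so that you do not simply select inactive oligos.

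Other models are better in particular circumstances:

- Huh-7 is an equally reasonable choice if you already grow it, and it clumps less.
- Mouse Hepa1-6 or 3T3 cells are preferable if the immediate aim is to predict a mouse tolerability study.
- Cryopreserved primary hepatocytes take up oligos without lipid and suit GalNAc conjugates, whose receptor is reduced in hepatoma lines. Their cost makes them best for finalists, tested at roughly 1 to 30 µM for three days with ATP and LDH readouts.
- Primary hepatocyte spheroids allow longer exposures, but are too slow and costly for this first pass.

The screen mainly detects hybridization-dependent and protein-binding toxicity of gapmers, so it is less informative for steric blockers and will miss most immune effects. If any money remains, spend it on confirming your best five to ten candidates in primary human hepatocytes.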